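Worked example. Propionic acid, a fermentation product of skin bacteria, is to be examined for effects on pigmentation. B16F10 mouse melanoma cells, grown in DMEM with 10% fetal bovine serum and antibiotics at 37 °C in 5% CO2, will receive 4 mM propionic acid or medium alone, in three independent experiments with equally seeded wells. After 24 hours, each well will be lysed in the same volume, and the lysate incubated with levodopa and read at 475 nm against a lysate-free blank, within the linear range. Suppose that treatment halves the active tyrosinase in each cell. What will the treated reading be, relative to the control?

Your reading reflects activity per well, so the question is what else propionic acid changes. It acidifies the medium, but 4 mM acid against about 44 mM bicarbonate in standard DMEM lowers the pH by less than 0.1 unit once the CO2 equilibrates. Little carries over into a buffered lysate, so levodopa oxidation should be unaffected.

Propionate also inhibits histone deacetylases and can slow growth, so equal seeding need not give equal harvests. However, it is considerably weaker than butyrate, and 24 hours allows only a doubling or so. Reaching a quarter of the control reading would take something like immediate, complete arrest. A more plausible shortfall of roughly 0 to 20% would give a ratio of 0.4 to 0.5.

Existing melanin absorbs at 475 nm, and your blank does not subtract it. Much of it pellets if you clear the lysate, and even a shared background making up a tenth of the control reading would only move the ratio to 0.55.

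You should therefore expect the treated reading to be about half the control. Subtracting each lysate's time-zero absorbance and normalising to protein would refine that figure, but is unlikely to change the interpretation.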